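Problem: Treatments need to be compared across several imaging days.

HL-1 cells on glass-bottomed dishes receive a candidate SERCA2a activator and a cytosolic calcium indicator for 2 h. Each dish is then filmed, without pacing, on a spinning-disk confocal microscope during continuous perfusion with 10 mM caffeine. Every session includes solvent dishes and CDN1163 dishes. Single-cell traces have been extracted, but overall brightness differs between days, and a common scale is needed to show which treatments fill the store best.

Cause: These traces arise when caffeine holds RyR2 open and empties the sarcoplasmic reticulum. Their height reflects stored Ca²⁺, scaled by that day's dye loading and illumination. Their fall mainly reflects the Na⁺/Ca²⁺ exchanger (NCX), because whatever SERCA pumps back escapes again.

It is tempting to align sessions by calling CDN1163 100%. However, a 2 h exposure also slows clearance in a dose-dependent way, taking half-decay from seconds to many tens of seconds. Other activators can increase loading without doing this. The slowing enlarges integrated and late signals and may add to the peak, so this scale could undervalue good candidates.

Remedy:

1. Film a dish at the top CDN1163 dose to set movie length, allowing two to three minutes. Collect 10 s of baseline and space frames no more than 2 s apart.
2. Keep caffeine flowing throughout. During washout, SERCA contributes to the decay and this interpretation fails.
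3. Subtract baseline from peak to get each cell's ΔF, and average within each dish.
4. Score dishes as 100 × ΔF / mean solvent ΔF from the same session, using identical optical settings. This is your common scale.
5. For every trace, measure the interval from peak to baseline + ΔF/2. Record a lower bound if the movie ends first.
6. Plot amplitude and half-decay against concentration. Mark pronounced slowing as confounded. Twice the solvent value is an unvalidated starting threshold, to be tuned to variation between dishes.
7. Confirm that CDN1163 raises amplitude with dose, showing that the cells were responsive.
8. Compare maximal amplitude and EC₅₀ using unmarked concentrations. Omit EC₅₀ where there is no plateau, and present bell-shaped responses separately.
9. Test the leaders for thapsigargin-sensitive activity in an NADH-coupled ATPase assay on cardiac microsomes. Their order may change.

Caution: Evidence for the slowing covers one cell line, dye and incubation time, so establish its size on your microscope. Decay alone cannot prove NCX inhibition.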